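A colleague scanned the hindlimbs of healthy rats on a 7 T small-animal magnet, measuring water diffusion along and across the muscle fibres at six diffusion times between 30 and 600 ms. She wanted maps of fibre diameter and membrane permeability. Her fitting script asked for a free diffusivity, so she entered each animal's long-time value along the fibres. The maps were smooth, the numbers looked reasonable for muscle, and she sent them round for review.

Most people would likewise borrow axial diffusivity for D0, but it is probably too high, making the random permeable barrier model report thinner, leakier fibres. She should first fit D0, τ and ζ freely to region-averaged radial diffusivity. She can then remap with τ bounded around those estimates and D0 fixed at the cohort's D0-to-axial ratio times each rat's axial value. Human legs give about 0.9, but rats need their own calibration. Her reasonable numbers prove little, since random parameters produce those too, and constrained permeability will mostly echo D0 and the τ bounds.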